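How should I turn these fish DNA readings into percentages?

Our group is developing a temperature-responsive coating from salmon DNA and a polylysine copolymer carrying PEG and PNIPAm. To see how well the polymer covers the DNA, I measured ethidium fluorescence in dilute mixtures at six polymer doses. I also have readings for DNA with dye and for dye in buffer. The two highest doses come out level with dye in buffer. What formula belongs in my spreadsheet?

You need 100 × (S − P)/(D − B), which requires one more set of wells. S is the mixture, D is free DNA with dye, B is dye alone, and P is polymer with dye but no DNA.

Copolymers like yours can dim ethidium by roughly 25% unaided. Subtracting B from everything then removes too much, so your highest doses could contain plenty of accessible DNA while appearing to contain none.

Rerun the plate with a P well for each of the six doses, matching polymer concentration, dye, buffer, incubation and temperature history. Evidence for the size of the effect is limited, so calculate your own quenched fraction, q = 1 − P/B. Using B alone understates the result by 100 × qB/(D − B) percentage points, and is acceptable only if q is indistinguishable from zero at every dose.

Look for a plateau after correction, and report approximate relative dye accessibility, since quenching may differ once DNA is present. Use a retardation gel to verify binding and light scattering to judge compactness.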